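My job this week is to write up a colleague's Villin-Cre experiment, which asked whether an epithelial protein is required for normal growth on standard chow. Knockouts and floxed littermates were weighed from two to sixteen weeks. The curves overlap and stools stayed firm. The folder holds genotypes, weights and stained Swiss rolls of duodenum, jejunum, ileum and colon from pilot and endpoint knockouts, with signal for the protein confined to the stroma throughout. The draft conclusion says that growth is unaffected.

Can I trust a healthy knockout? I would hesitate if part of the lining had kept the gene, since normal crypts can probably compensate for mutant neighbors. That is the concern with Lsd1, where the constitutive Robine driver leaves up to about two fifths of the epithelium intact and mice look normal, while complete removal with JAX 021504 gives diarrhea and poor growth. The pattern is not consistent across labs, so the thing to check is the tissue from the actual cross.

Here the slides already answer that. The stroma stains, so the antibody worked. The epithelium is negative in all four segments, both in the pilot animals and at the end. Positive crypts over crypts scored is therefore zero, and there is no normal epithelium to hide an effect. I have no reason to import another driver or breed again.

I will compare the curves as usual, accounting for sex, litter and repeated measurements, and give the genotype difference with its confidence interval. If that agrees with the plots, I will report no detectable growth effect through sixteen weeks on chow, naming the driver and including the staining.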